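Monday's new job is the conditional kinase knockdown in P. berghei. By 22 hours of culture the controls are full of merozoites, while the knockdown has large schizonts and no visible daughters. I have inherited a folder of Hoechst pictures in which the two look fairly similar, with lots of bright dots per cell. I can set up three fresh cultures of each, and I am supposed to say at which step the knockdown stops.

Plasmodium chromosomes segregate inside an intact envelope, and the last nuclear division comes with segmentation. Several of my dots could therefore belong to one nucleus, and calling them nuclei might hide a severe division defect.

I need two separate counts. I'll make Giemsa smears every two hours until after the controls mature, scoring nuclear bodies and noting merozoites separately. At a matching late point, I'll stain with Hoechst 33342 for ten minutes at 37°C, count foci and measure schizont DNA content by flow cytometry. I'll score 100 schizonts per stain and culture as 2–5, 6–10 or more than 10, comparing knockdown with control within each stain. The stains should roughly agree in segmented controls, or my scoring is off.

Normal DNA with many foci but few Giemsa nuclei would suggest that the final division failed. Two low counts would implicate replication if DNA is low, and segregation if it is normal. Normal values throughout would point to segmentation alone.

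The evidence behind this reading is slim, and Giemsa can merge close nuclei, so I'll write "consistent with" until I have imaged the envelope.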